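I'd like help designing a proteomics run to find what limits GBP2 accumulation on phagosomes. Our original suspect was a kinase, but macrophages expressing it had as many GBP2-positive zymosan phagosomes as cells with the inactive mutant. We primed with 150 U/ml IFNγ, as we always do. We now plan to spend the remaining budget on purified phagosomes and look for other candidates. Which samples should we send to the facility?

Hold the booking until you have retested the kinase, because the right samples depend on whether it is really excluded. Priming that hard may produce enough GBP2 to outstrip a regulator. In addition, phagosomes can shed much of their GBP2 without leaving your positive category. The same priming could flatten differences in the proteomics too.

1. Map the IFNγ response in control macrophages. Try 24 hours at 0, 0.1, 0.3, 1, 3, 30 and 150 U/ml, reading out cellular GBP2 and phagosomal signal.
2. Take forward the smallest dose that gives dependable loading, another where loading is still climbing, and 150 U/ml. This choice matters most, as the informative dose could be hundreds of times below yours. Support for that range is limited and comes from fibroblasts, so let your macrophages set it.
3. Run kinase, inactive mutant and empty vector side by side at each dose. Check that they make comparable amounts of GBP2.
4. Locate phagosomes from the particles, with the GBP2 channel hidden. Quantify GBP2 above background around 20–40 per condition in each experiment, using identical settings that avoid saturation. Plot every value as well as the positive fraction.
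5. Express the loss as 1 − (mean intensity with active kinase / mean control intensity), separately by dose and experiment. Derive confidence intervals from the independent experiments.
6. Assay GBP2 phosphorylation, validating any phosphospecific antibody in GBP2-deficient cells. Include a known partial inhibitor of loading if one is available.

If only the active kinase dims the phagosomes, and the gap closes as IFNγ increases, send active and mutant samples primed at a dose where they differ. If brightness matches all along the slope, drop the kinase and proceed with the broad search. Should you also be trying to explain strong inhibition under heavy priming, keep looking for other factors, since a kinase effective only at low doses is unlikely to account for it alone.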